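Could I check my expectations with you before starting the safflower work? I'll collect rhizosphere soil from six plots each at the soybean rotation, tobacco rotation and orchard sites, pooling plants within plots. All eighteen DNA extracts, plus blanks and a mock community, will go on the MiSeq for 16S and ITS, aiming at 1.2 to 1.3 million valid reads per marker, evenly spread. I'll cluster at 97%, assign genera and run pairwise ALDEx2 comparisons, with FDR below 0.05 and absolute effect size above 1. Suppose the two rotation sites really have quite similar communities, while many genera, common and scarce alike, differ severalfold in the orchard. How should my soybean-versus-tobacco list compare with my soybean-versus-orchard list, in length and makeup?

The sequencing target works out to roughly 70,000 reads per sample per marker. A genus at 1% therefore yields about 700 reads, one at 0.1% about 70, and one at 0.01% about seven.

One concern is that chance fluctuations in scarce genera could fill the lists. ALDEx2, however, draws plausible proportions from the counts, so a genus with a handful of reads carries wide uncertainty. Its effect size also scales the difference between sites by the variation within them. Counting noise would have to line up across six plots per site strongly enough to pass both cutoffs, which should seldom happen. The likelier consequence is that real differences among the rarest genera will be missed.

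A second concern is that centred log-ratios measure each genus against the sample's geometric mean. If most orchard changes ran in one direction, that reference would move, and some unchanged genera could appear to shift the other way. This would require a strongly lopsided change, which nothing here suggests, and it would alter individual entries without reversing the list lengths. Hits should still be read as relative changes between these particular sites.

Six plots per site also limits power, particularly for patchy fungi. Even so, consistent severalfold shifts should often exceed the variation among pooled plot samples, and having many true differences makes the FDR threshold easier to meet.

The soybean-versus-tobacco list should therefore be short, and possibly empty, with any entries reflecting the few consistent differences between those sites. The soybean-versus-orchard list should be much longer, with changes in both directions. It should consist mainly of common and moderately abundant genera, plus scarce ones whose shifts are large and consistent, while the very rarest will be underrepresented. Both markers should show this pattern, although the ITS list will probably be shorter, and many orchard hits should recur in the tobacco-versus-orchard comparison.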